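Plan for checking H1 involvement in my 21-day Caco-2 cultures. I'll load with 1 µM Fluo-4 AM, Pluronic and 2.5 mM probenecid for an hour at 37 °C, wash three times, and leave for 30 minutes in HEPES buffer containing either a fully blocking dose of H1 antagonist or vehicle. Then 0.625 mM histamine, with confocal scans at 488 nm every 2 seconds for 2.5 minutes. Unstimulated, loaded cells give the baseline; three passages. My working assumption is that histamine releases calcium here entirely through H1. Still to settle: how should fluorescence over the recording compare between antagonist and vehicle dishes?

H1 couples through Gq to phospholipase C, generating IP3 and releasing calcium from the endoplasmic reticulum. Fluo-4 brightens as cytosolic calcium rises, so a working H1 pathway should give a signal within seconds to tens of seconds. Scanning every 2 seconds for 2.5 minutes is enough to catch the rise and at least the early decay.

The point to weigh is that 0.625 mM histamine is a large challenge, and many H1 antagonists are competitive. Breakthrough would need a marginal antagonist dose, or its removal before stimulation. The dose here is fully blocking, it has 30 minutes to equilibrate, and no wash follows, so adding histamine in a small volume will preserve the block.

Some dye may leak once the probenecid is washed out, and repeated scans may cause a little bleaching. Both groups have the same loading, rest and illumination, and the unstimulated cells will show any drift, so neither effect should create a difference between them. I'll normalise each trace to its own starting fluorescence and compare peak and area under the curve, using the three passages as replicates.

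If histamine acts entirely through H1, blocking that receptor leaves it no other route to raise calcium. The antagonist should not remove resting fluorescence, which reflects basal calcium and dye loading. A reproducible histamine-evoked rise despite full blockade would count against my assumption.

Vehicle dishes should therefore show a prompt rise in fluorescence, peaking probably within the first minute and then declining towards baseline or a lower plateau. Antagonist dishes should start at about the same level and stay essentially flat, tracking the unstimulated cells throughout the 2.5 minutes.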